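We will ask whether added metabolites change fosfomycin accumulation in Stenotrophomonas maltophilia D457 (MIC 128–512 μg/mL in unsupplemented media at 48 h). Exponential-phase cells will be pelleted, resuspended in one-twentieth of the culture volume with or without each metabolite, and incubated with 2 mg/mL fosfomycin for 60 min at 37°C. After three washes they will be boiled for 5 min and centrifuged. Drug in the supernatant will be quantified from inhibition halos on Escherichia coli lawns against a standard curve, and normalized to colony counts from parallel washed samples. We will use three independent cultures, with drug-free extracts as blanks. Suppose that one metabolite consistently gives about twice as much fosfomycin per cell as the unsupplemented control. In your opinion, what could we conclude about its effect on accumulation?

Washing removes external fosfomycin, boiling releases what the cells retained, and the halos measure active drug. Dividing by colony counts gives drug per viable cell, while the drug-free blanks reveal any inhibition by the extracts themselves.

Since 2 mg/mL is about 4–16 times the MIC, could killing shrink the denominator and mimic greater accumulation? That would require the metabolite to roughly halve the colony count relative to an equally dosed control, with the dead cells keeping their drug through three washes. This is unlikely. Fosfomycin kills by starving growing cells of wall precursors, and a twentyfold concentrated suspension will grow little in one hour, quite unlike the dilute inoculum of a 48-hour MIC test. Cells that do lyse also lose their drug to the washes, and a twofold drop would be visible in the counts you already collect.

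You could therefore conclude that the metabolite roughly doubles net accumulation of active fosfomycin in D457 under these conditions. The measurement does not distinguish faster entry from reduced efflux or inactivation.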